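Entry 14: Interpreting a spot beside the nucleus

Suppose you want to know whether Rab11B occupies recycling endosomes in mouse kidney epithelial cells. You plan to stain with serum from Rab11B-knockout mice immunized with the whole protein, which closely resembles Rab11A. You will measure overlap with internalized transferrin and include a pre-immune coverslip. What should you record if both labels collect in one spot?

The spot could be Rab11A, particularly if Rab11B is scarce. An immunized knockout can make antibodies that bind a paralog it expresses. This is known for GGA proteins on denaturing blots, so test whether it applies to Rab staining.

Compare your kidney cells with Rab11B-rich tissue by blotting for each Rab11 family member against purified standards. Next, process wild-type and Rab11B-null coverslips together, checking by blot that the paralogs hold steady. If the spot disappears, record Rab11B there. Until then, record only that the serum labels recycling endosomes, naming expressed paralogs as candidates.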